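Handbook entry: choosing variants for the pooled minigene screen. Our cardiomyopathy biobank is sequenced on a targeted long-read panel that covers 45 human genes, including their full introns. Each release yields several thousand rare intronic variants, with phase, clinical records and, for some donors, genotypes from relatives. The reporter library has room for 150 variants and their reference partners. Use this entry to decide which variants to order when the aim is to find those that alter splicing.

Build separate lists for branchpoint changes and new acceptors alongside the SpliceAI list. Damaging branchpoint variants can score modestly or even zero, so lowering the cutoff cannot recover them all.

1. Filter on quality, frequency and inheritance. Require no SpliceAI score for the two extra lists, or you will discard their candidates before seeing them.

2. Run BPHunter, or intersect variants with branchpoints mapped 3–100 nucleotides upstream of acceptors. Combine experimental and predicted maps, because many relevant sites are known only from prediction. Searching for the consensus 15–40 nucleotides upstream is an unvalidated fallback.

3. Keep substitutions and deletions touching the branchpoint or the two bases upstream on the transcribed strand. Check whole deletion spans, since the starting coordinate may lie outside the motif. With BPHunter, require at least 3 out of 10 to reduce harmless hits.

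4. Rank whole-motif deletions and changes at the branchpoint or −2 highest, mildly demoting pyrimidine swaps at −2. Favor an intron's sole branchpoint, which has no known backup, then the two nearest the acceptor in introns with at most three. Prefer full or relaxed consensus matches, multiple sources and little population variation. Conservation is only a bonus, because functional sites may lack it.

5. Flag every new acceptor dinucleotide between the branchpoint and natural acceptor. Even weak ones can disturb splicing, and the overlap search misses them.

6. Reserve library space for both classes according to segregation and phenotype fit. Never re-sort the merged list by SpliceAI, which would bury them again.

7. Confirm that published variants of both classes are recovered, since sensitivity is uncertain. Design reporters to reveal exon skipping and partial or complete intron retention, as either can result.

Expect many negatives, and do not equate missplicing with pathogenicity. This procedure handles insertions poorly and omits distal and newly created branchpoints. Keep general predictors for pseudoexons and other defects.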